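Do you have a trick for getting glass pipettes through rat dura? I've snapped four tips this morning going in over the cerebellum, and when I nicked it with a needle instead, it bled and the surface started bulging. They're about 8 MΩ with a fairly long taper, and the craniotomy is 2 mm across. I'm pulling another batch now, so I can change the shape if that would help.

I'd still open the dura, but with a tiny slit made while lifting it off the brain. Adult rat dura will break most fine tips, and your needle probably caught a surface vessel on its way down.

1. Bend the last half millimetre of a fresh 30 gauge needle into a hook. Under high magnification, choose a spot clear of vessels and well away from the transverse sinus.
2. Blot the dura, catch it with the hook almost parallel to the surface and lift. Cut a 0.3 to 0.5 mm slit with a second needle. A small opening leaves the remaining dura to hold the brain down.
3. Cover it with warm saline straight away. For bleeding, apply saline-soaked Gelfoam for two or three minutes without pressing.
4. Enter perpendicular to the surface, with positive pressure if your holder allows, and slow to a few microns per second once inside. If the surface dimples, back off, as there's probably membrane left.
5. Add 2% agarose in saline, cooled to body temperature, if pulsation is a problem.

For this batch, shorten the taper by lowering the heat a little or adding a pulling stage, and use thick-walled borosilicate. Aim for 5 to 8 MΩ if your recording allows. Keep enough slender shank to reach your target if you're going to the deep nuclei. If you must leave the dura intact, a sharpened tungsten electrode can make a pilot hole for the glass to follow.

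For the rat on the rig, check breathing and anaesthetic depth, make sure the neck isn't kinked, and raise the head slightly, since CO2 retention and venous congestion both swell the brain. If it keeps bulging, draining a little CSF at the cisterna magna often settles it. Move to a fresh site, because cortex under the bleed is unlikely to record well. For future animals, dexamethasone at about 1 mg/kg before surgery helps, if your protocol covers it.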